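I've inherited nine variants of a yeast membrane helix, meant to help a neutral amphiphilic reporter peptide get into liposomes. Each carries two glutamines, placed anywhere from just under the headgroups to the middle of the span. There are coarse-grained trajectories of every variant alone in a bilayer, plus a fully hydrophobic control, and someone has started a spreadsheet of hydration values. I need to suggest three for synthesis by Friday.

First I'll count lipid tail beads within 2.0 nm of each helix laterally and 0.5 nm of the midplane, then rank by how far the average falls below the control's. Central glutamines can ease crossing by depleting tails while staying dry, so hydration or thinning would undersell them. Water counts will only separate close candidates, and if replica errors swamp the differences, I'll favor deeper placements. This ranking isn't validated and labs report mixed results, so I'll check crossing free energies for my three and the wettest variant.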